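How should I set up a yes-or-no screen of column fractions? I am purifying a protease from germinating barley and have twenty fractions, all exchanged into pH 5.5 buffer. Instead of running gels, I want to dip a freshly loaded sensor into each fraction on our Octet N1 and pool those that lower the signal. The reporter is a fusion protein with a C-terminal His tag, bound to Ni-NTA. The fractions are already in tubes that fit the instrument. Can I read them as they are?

Take 4 µL from each and read it in the drop holder. A fraction screen has the same weakness as a kinetic assay here. At pH 5.5, His-tagged protein slips off Ni-NTA, and in a 250 µL tube you can lose a few percent of the signal each minute without any enzyme. Empty fractions could then score as positive.

In a drop, that net loss essentially ceases. The likely reason is that escaped reporter remains close enough to bind again, whereas the piece cut off by a protease has no tag and departs.

Set shaking to 2200 rpm and use the fraction buffer for every baseline, wash and dilution. For each fraction, do the following.

1. Take a baseline for 30 seconds in a 250 µL tube.
2. Saturate the sensor from a 4 µL drop of reporter. Try 14 µM for 60 seconds, and keep loading equal between fractions.
3. Rinse off the excess for 60 seconds in a tube. Expect a decline, and do not wait for it to end.
4. Give the sensor 30 seconds in a fresh 4 µL buffer drop. Expect a level line once the transfer jump settles. This step keeps that jump out of your reading.
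5. Exchange the drop for 4 µL of the fraction.
6. Fit roughly seconds 2 to 10, staying within the linear part. Activity is −Δsignal/Δtime in nm/s, minus the value for a blank drop. Never apply a tube's drift as the correction.

Pool fractions that clearly exceed the blank scatter. To rank strong ones, dilute them until rate scales with concentration. Even those will leave residual signal from the tagged stub.

Support for flat drops comes from limited substrates and conditions, so test buffer and an inactivated fraction over your full reading time. Keep drops under about five minutes. Chelators or a lower pH may defeat this arrangement, and blanks that keep falling call for another capture chemistry.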